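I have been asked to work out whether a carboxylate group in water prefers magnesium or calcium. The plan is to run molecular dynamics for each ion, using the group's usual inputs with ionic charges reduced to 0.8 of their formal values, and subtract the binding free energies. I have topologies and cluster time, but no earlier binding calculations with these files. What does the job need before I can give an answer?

My subtraction only cancels errors that the ions share. At 0.8, calcium can be underbound while magnesium is fine, which can hand magnesium a false lead of about 3 kJ/mol. That is known for acetate with one parameter set in SPC/E water. My files may behave differently, and longer runs would not remove such an error.

So I need acetate first, with each ion under my production settings for about 3 μs. I'll use well-tempered metadynamics on ion–carboxyl carbon distance and water coordination, count distances under 0.4 nm as bound, and correct for standard volume and ionic strength.

Then I'll check both affinities and their difference against experiment, with and without solvent-shared pairs. If the cutoff decides the agreement, I must match it to what the experiment detects before touching charges.

If calcium still binds too weakly, 0.85 for its system is my first try, though that fitted value may not transfer. Bound oxygens should stay near 0.23 nm from calcium and 0.21 nm from magnesium. I'll keep 0.8 if everything agrees, and otherwise adjust whichever ion misses before naming a preference.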